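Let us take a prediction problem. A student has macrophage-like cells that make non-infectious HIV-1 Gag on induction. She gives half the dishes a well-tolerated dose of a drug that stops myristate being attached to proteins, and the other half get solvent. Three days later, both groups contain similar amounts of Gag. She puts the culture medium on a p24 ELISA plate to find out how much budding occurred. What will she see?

A p24 antibody cannot tell whether its antigen arrived inside a particle. Gag without myristate cannot assemble, but it seems to leave cells anyway as soluble protein. Her reading may therefore go up, roughly threefold on limited evidence, while budding collapses. She must measure particles separately. She clears the medium, saves some for ELISA, and pellets the rest through 20% sucrose at about 120,000 g for an hour at 4°C. Then she blots equal shares of the pellets and compares each measurement with solvent. Remember that total p24 and pelleted Gag can move in opposite directions.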